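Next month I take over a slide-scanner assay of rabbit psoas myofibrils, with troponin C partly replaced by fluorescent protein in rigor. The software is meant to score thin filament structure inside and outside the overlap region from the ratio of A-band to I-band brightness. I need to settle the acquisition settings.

That ratio could mostly report where the label went. In psoas fibers partly exchanged in rigor, troponin C is brighter in the I-band even when its orientation is flat, while regulatory light chain peaks near the thick filament's middle. Findings differ across labs, and I'm using myofibrils, so I'll test my profiles against uniform labeling blurred by the scanner's measured optics. I'll also add polarizers, record all four parallel and perpendicular excitation and emission pairs, and score structure by the intensity-normalized P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's tilt from the filament.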